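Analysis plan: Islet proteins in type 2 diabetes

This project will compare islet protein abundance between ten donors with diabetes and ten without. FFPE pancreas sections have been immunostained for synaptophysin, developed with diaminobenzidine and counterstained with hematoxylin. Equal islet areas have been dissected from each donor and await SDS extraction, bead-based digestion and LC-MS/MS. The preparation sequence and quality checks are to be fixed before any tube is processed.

Samples will be reduced and alkylated in the lysate, in the conventional order. A different order would be needed for H&E sections, where these reactions can sharply lower peptide recovery unless the proteins have first been washed on SP3 beads. That effect is provisionally attributed to eosin, which these sections never received. Nuclear staining does not produce the loss, and diaminobenzidine has little effect on identifications.

We will extract and de-crosslink the islets in 2% SDS, 300 mM Tris, pH 8, and treat the lysate with DTT followed by iodoacetamide. Proteins will be bound to 200 µg of beads with 2.5 volumes of acetonitrile, washed and digested with trypsin. The peptides will then be cleaned on the beads to remove residual SDS.

Each batch will contain donors from both groups. We will record fluorometric peptide yield per dissected area and missed cleavages as routine quality measures, and inject equal amounts in random order. Log-transformed protein intensities will be compared between groups, with the donor as the unit of analysis.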